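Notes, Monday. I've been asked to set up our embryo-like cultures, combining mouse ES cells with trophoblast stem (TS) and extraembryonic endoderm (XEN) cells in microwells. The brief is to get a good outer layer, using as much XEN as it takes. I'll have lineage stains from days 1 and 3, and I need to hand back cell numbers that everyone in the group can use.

"As much XEN as it takes" is the risky bit. Too much can close around ES and lock TS out, while the layer itself looks perfect. I'll begin at four to five XEN, five to six ES and roughly fourteen TS per microwell. I can't assume a particular tipping point, especially as results vary from lab to lab. So I'll try our lines at five and ten XEN, changing nothing else, and record whether ES touches TS alongside coat quality. I'll recommend five unless ten keeps that contact and repeatedly builds more correct structures.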